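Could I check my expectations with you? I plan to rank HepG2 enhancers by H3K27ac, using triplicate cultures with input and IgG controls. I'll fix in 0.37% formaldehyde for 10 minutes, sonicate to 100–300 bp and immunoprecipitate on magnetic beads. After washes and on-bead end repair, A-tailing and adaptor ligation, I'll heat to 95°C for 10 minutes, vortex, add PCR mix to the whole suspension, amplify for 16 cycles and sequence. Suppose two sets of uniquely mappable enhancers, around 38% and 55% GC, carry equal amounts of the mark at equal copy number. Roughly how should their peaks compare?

I'm looking for a step that treats 38% and 55% GC differently, starting with the heating. That 17-point gap shifts melting temperature by roughly 7°C. For 200 bp fragments in ordinary buffer, I estimate melting at around 75–82°C and 82–89°C respectively, so 95°C exceeds both. Cross-links could hold some strands together, but the whole suspension enters the PCR, so DNA left on the beads isn't discarded. The adaptors are already ligated, so denatured strands remain usable templates, and the polymerase arrives after the long heating.

Next I wonder whether ten minutes reverses enough cross-links without damaging the DNA. Reversal may be incomplete, but 0.37% formaldehyde is a light fixation, and many strands should carry no blocking adduct. Depurination near neutral pH should affect very roughly a few percent of strands, and both sets are 50% purine. To produce a twofold difference, one set would have to lose half its templates relative to the other. I see no strong reason for that with the same histone mark and moderate base compositions. Any inhibition by the beads should also mainly reduce overall yield.

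That leaves amplification, where small differences compound. Over 16 cycles, a 1–2% difference in per-cycle gain gives roughly 1.2- to 1.4-fold, while twofold needs about 4.5% every cycle. Such large differences are mostly associated with extreme compositions, and both your sets lie within the comfortable range of a good library polymerase. Primers may run low in the last cycles, but both sets share the same adaptors and should plateau together.

I would therefore expect roughly equal peaks, with any systematic difference probably within a few tens of percent. Your protocol should support the ranking. Compare input-normalised signal over equal windows, and treat enhancers with nearly identical scores as ties.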